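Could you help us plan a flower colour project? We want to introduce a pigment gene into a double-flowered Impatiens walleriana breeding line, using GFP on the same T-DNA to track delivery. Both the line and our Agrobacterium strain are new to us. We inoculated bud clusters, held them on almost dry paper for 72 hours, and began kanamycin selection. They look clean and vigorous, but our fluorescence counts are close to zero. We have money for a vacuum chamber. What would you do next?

A cluster lights up only after bacteria have delivered T-DNA into its cells, and in this tissue useful expression takes six or seven days of co-culture. At 72 hours, even a sound strain and construct will produce very little, so postpone the purchase.

Your dry paper can keep Agrobacterium in check for up to ten days, and you are using only three of them. Keep that support, with about 40 µL of inoculation medium under ten clusters in a 100 mm dish, and make six days at 24°C in the dark your working condition.

That figure has not been widely confirmed, and your line and strain may differ. Prepare four plates apiece for three, five, six, seven and nine days, on two separate occasions. On a fixed day after inoculation, divide the fluorescent clusters by all those inoculated, and note browning and bacterial growth. Take the earliest transfer day that approaches the best expression and still regenerates well.

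Use that schedule for production, and verify uniform GFP and integration before interpreting petal colour.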